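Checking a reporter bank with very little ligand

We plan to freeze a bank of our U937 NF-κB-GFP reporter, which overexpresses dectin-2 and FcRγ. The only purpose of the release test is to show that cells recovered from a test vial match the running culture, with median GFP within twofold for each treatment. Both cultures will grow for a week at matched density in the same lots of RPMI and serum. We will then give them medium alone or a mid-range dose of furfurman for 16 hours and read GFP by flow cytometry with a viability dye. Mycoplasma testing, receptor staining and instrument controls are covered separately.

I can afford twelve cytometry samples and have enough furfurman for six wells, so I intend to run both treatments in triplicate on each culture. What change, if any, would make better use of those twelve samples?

A twofold acceptance limit is wide compared with the noise you should see in this assay. With several thousand live cells per sample, the median GFP is usually determined to within a few percent. If replicate wells vary by 10 to 20 percent, triplicates give a standard error of roughly 8 to 16 percent on the ratio between cultures. That should comfortably distinguish a matching bank from a badly impaired one, leaving doubt only near the cutoff.

You could spread the six stimulated wells over several doses, but you would lose replication, which is useful with a cell wall preparation like furfurman that may not dispense perfectly evenly. A mid-range dose already avoids the main trap, where saturation conceals a loss of sensitivity.

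The unstimulated wells earn their place too. Baseline GFP is part of your release criterion, and cutting those replicates would free cytometry slots without giving you any more ligand. You could fill the slots with TNF or a parental line, but those would help explain a failure or establish specificity, and your question is only whether the recovered cells match the running culture.

The obvious sources of a false difference are already handled. A week allows U937 several doublings to recover from thawing, matched density and serum lots limit differences in background activation, and the viability dye keeps dead cells out of the median. The triplicates do describe just one thawed vial, but that is reasonable for a bank filled from one well-mixed suspension.

I am confident this is a good use of the twelve samples. Run both treatments in triplicate on each culture, as you planned.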